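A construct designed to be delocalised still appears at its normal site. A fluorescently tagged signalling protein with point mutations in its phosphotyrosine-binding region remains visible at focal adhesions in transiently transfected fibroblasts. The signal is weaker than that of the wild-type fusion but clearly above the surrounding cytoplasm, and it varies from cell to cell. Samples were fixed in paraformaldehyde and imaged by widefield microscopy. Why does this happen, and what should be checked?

Most likely the protein has a second way into focal adhesions. Many adhesion proteins combine phosphotyrosine binding with contacts through other regions, so losing one interaction weakens localisation without abolishing it. Compare the isolated binding domain with the full-length protein, each in wild-type and mutant form. If the wild-type domain localises and the mutant domain is diffuse, the mutations work, and truncations should reveal the other targeting region to mutate.

The next possibility is that the mutations leave some binding. Test this by pulldown with a phosphopeptide or the known partner from pervanadate-treated cells. For an SH2 domain, make sure the conserved arginine in the phosphate pocket is among the changes, or delete the domain. Some PTB domains bind without phosphorylation, so the peptide groove may need disrupting instead.

The mutant could also be carried in by oligomerising with endogenous protein. In that case, the signal should drop in knockout cells or after knockdown, using an siRNA-resistant construct.

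The variation between cells probably reflects expression level and adhesion maturity. Transfect less DNA, plate on fibronectin for a fixed time, and compare dim cells of matched brightness. Outline adhesions with a paxillin or vinculin stain, then measure the background-subtracted ratio of adhesion to adjacent cytoplasm in about 20 to 30 cells per construct in each of three experiments.

Before any cloning, I would do that measurement with the fluorescent tag alone as the baseline, and include a sample without the co-stain to exclude bleed-through. Look at some live cells too, by TIRF if available, because fixation and permeabilisation can remove soluble protein and exaggerate a small bound pool.

If the residual enrichment is real, describe the mutant as partially delocalised and report the reduction. A normal phenotype would then not show that adhesion targeting is dispensable. If you need complete removal, tethering the protein to mitochondria is a useful fallback.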